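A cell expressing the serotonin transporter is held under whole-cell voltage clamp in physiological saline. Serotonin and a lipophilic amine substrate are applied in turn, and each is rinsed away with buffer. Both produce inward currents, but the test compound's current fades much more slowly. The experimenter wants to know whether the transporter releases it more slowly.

**Why is the rinse inconclusive?** The amine enters cells uncharged, then leaks out and reactivates transporters.

**Which bath should be used?** Record both substrates at pH 5.5 throughout, cutting the neutral fraction about 80-fold.

**Does lingering current there prove slow release?** No, rebinding can persist. Switch each substrate directly into 100 µM cocaine within 100 ms and compare exponential decay rates. The whole difference may vanish, and only what remains supports a slow transporter step. Findings vary among laboratories, so compare buffer and blocker in your own cells.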